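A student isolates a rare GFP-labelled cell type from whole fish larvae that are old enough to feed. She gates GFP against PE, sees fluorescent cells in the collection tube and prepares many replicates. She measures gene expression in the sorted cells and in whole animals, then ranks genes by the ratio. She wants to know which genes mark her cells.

**1. Most people would first discard stress genes and pick the highest remaining ratios. Why can that fail?**

Those genes may belong to another organ. If co-sorted pancreas contributes 3% of sorted RNA but 0.1% of reference RNA, its abundant, exclusive enzyme transcripts approach thirtyfold enrichment. They can exceed stress genes and true markers, since low expression or expression elsewhere reduces a marker's measured ratio.

**2. Why do her checks leave this possibility open?**

Digestive cells may really fluoresce, either naturally or through weak reporter activity, so both the sorter and the observer can accept them. Each replicate repeats the error. The outcome is not inevitable, and should be less likely with early embryos or dissected tissue.

**3. How should she choose and confirm candidates?**

She should annotate the leaders by tissue, then flag any single-organ block and genes tracking it across replicates. Known markers restricted to her cells show how deep to look, possibly hundreds of places. She should test candidates across that span by in situ hybridization in intact animals, because sorted RNA would carry the same contamination into qPCR.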